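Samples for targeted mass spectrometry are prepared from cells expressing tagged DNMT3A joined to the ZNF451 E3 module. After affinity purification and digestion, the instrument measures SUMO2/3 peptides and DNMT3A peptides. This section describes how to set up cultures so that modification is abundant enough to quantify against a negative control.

1. Skip the MG132 pretreatment familiar from ubiquitin proteomics. It can leave this kind of fusion less modified, probably by locking SUMO2/3 onto other proteins.
2. Mutate both SUMO-interacting motifs for the inactive reference, since one intact motif can sustain activity in cells.
3. Check the drug's effect before committing instrument time, because reports conflict and DNMT3A's response is uncertain. Purify from small treated and untreated cultures, compare SUMO2/3 signal per unit of DNMT3A, and add MG132 to later cultures only if that value increases.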